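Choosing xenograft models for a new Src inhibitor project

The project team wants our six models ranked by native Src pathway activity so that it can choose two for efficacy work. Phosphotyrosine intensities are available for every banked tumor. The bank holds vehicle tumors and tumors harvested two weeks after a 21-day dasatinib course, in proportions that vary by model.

1. Rank using vehicle tumors only. Src family kinases, their substrates and other targets can remain underphosphorylated one to three weeks after prolonged dasatinib, so pooling could make active models look quiet.
2. Do not readmit treated tumors because plasma has cleared, growth has resumed or transcripts look ordinary. None demonstrates signaling recovery.
3. Measure the carryover as log2(treated / mean vehicle) within each model, because evidence on its duration is sparse.
4. Shortlist by kinase enrichment on vehicle sites exceeding 1.5 times the cohort mean. Confirm by dosing, since this predictor is unvalidated.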